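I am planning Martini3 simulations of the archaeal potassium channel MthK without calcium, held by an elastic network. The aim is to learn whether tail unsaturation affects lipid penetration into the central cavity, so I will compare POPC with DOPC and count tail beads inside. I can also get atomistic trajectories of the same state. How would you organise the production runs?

Most people would solvate both systems and compare the averages straight away. That can mislead in calcium-free Aplysia BK with intersubunit elastic bonds, where the Martini3 pore stays wet although the atomistic one usually dries. Little lipid gets in, and the contrast between membranes virtually disappears once water exclusion drives entry up. MthK needs checking for the same mismatch.

First count water, headgroups, tails and distinct lipids at both resolutions in one cylinder fitted to the cavity. Multiply beads by about four to compare them with water molecules or lipid heavy atoms. Two hydrated pores mean your original design will do.

Should the atomistic cavity alone dry out, the best available stand-in is an artificially dried pore. Strip out its water and add a water-repelling sphere, initially 1.1 nm in radius, tuned to leave everything outside the cavity hydrated. Keep wet controls with matching backbone restraints, and confirm that the sphere stays aligned. Give all four conditions tens of microseconds across independent replicas, and report POPC versus DOPC once for wet pores and once for dry.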